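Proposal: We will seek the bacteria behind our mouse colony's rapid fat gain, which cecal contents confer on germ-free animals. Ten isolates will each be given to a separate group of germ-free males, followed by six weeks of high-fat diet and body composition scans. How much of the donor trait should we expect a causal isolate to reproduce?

Review: This design strips away the natural setting, and a response can disappear when one of its enabling conditions is omitted. Chilled hamsters on short days may go months without hibernating if food remains plentiful.

Here the omitted condition may be other bacteria, which whole contents supply for themselves. Even a causal isolate could produce no gain and be wrongly dismissed. Another vendor's mice carry the same risk.

I would add isolates back to your own colony after abolishing its trait. Try two weeks of vancomycin at 0.25 g/L in water, then eight daily gavages. Compare with untreated and antibiotic-only colony mates, having first verified that suppression outlasts the dosing and all six weeks of diet.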